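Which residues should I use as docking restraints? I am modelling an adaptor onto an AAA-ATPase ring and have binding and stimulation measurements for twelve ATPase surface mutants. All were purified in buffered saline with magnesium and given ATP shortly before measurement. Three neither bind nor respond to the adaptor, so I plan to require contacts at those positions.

Such measurements reflect both the mutation and the conditions the protein experienced during purification. Some mutants may lose binding only when prepared without nucleotide, even after brief ATP exposure. Both your assays share that history, so their agreement cannot validate a contact.

Before docking, repurify wild type and all twelve mutants from split cells, with and without 1 mM ADP in every buffer. Retest at equal final ADP against correspondingly purified wild type. Favour positions defective both ways, after checking folding and assembly. This effect's generality is uncertain, and retesting checks your enzyme.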